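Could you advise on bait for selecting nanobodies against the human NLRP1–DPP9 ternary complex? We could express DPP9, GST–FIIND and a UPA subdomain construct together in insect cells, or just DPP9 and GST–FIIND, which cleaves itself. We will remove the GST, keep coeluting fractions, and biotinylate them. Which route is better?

Selecting GST binders is the usual fear, but you are removing the tag. My concern is that you accept bait on evidence that its ingredients are present. Such evidence stays positive when a later requirement fails, much as drug-arrested Leishmania can look alive by staining yet never divide again.

Here the later requirement is free UPA entering DPP9's active site. Without that, you could select mostly binders to plain DPP9.

Take the first route. FIIND remains one tight particle after cleavage and can supply too little UPA, although it still coelutes with DPP9. Express UPA with SUMO fused directly to residue 1213. Not every lab finds this necessary, so compare both preparations by SEC–MALS at 0.5–1 mg/ml. A binary complex should dissociate, leaving dimer at 190–200 kDa. Biotinylate material that shows a leading peak of 250–265 kDa.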